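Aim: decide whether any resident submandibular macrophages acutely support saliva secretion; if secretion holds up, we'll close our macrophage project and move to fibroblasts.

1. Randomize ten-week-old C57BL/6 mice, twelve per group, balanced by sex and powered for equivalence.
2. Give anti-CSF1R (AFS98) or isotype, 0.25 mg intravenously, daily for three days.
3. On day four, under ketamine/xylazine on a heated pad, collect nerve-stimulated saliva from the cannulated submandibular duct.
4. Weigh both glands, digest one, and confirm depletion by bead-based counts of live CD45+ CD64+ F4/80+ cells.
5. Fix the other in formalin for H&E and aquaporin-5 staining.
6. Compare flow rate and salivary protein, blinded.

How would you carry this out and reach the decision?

Closing the project on preserved secretion requires that essentially every resident macrophage population was removed, since a small surviving one might provide all the support needed.

The secretion measurement looks sound. Cannulation isolates submandibular output, nerve stimulation tests both transmission and the acinar response, and anesthetic effects are shared with the isotype group. The short course suits an acute question and limits secondary remodeling, which your histology would help detect.

Depletion is less secure. AFS98 blocks a survival signal, and macrophages differ in how much they depend on it and how quickly they die without it. Three days could remove most cells while sparing a population sustained by other factors, such as GM-CSF, or one less accessible within the epithelium. Results on sparing in this gland differ between labs, but a large fall in total count would conceal any that occurred.

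Your check could also miss those same survivors. Macrophages wrapped around ducts and acini may break during digestion or stay in fragments caught on the strainer, while those with low F4/80 or CD64 may fall outside the gate. Beads correct for the volume sampled, but cannot account for cells that never entered suspension. Flow could therefore suggest nearly complete depletion while the macrophages closest to the secretory cells remain in place. Neither H&E nor aquaporin-5 would show this.

I would run the experiment with two precautions. First, stain the fixed gland for Iba1 and MHC II alongside aquaporin-5, counting surviving macrophages around acini, ducts, vessels and nerves. Second, make closure conditional on equivalent secretion together with near-complete loss in each location. If both hold, moving to fibroblasts is reasonable. If a population persists, conclude only that the depleted cells appear dispensable over this interval, and keep the question open for the survivors. I am fairly confident that flow counts alone risk a premature closure, though I can't predict whether any survivors support secretion.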